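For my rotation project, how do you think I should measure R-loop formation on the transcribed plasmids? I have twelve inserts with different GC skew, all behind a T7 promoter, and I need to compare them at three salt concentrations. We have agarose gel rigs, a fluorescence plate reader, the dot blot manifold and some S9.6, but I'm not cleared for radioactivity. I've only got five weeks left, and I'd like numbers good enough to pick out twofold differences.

I would use an agarose gel shift. R-loops relax supercoiled plasmid and slow its migration, so the shifted fraction in each lane gives you a number that is largely independent of loading and should resolve twofold differences.

- Transcribe about 500 ng of supercoiled plasmid in 20 µL with T7 polymerase and 0.5 mM of each NTP for 20 minutes at 37 °C. Use preps that are mostly supercoiled, since nicked DNA forms R-loops poorly and runs near the shifted species.

- Stop at 65 °C for 10 minutes, bring all samples to the same salt concentration, and split them. Give both halves RNase T1 to remove free RNA and one half RNase H, for 30 minutes at 37 °C. Finish with proteinase K.

- Run on 0.9% agarose in TBE at about 3 V/cm and stain afterwards, because intercalators change the topology during the run.

- From unsaturated images, divide the shifted signal, including the smear, by total plasmid signal, then subtract the value for the RNase H half. Include an untranscribed lane and one reference plasmid on every gel.

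Spend the first week running a time course on your highest and lowest skew inserts. Choose conditions where the best is about half shifted, because saturation will hide differences. Three independent repeats of all 36 conditions with RNase H partners come to 216 lanes plus controls, which fits into the next two weeks and leaves time for reruns.

Watch out for salt inhibiting T7 polymerase, which can masquerade as an effect on R-loops. Keep to something like 0, 40 and 80 mM added NaCl if you have the choice, and measure RNA yield in the plate reader with an RNA-selective dye, using a DNase-treated portion taken before adding RNases.

If the shifts are too faint or smeared, fall back on S9.6 dot blots with a twofold dilution series and RNase H controls. They are more sensitive, but noisier, and the antibody's sequence preferences could bias a comparison of different inserts. S9.6 also binds double-stranded RNA, which survives T1 and may differ between inserts, so for blots add RNase III to both halves and count only the signal that RNase H removes.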